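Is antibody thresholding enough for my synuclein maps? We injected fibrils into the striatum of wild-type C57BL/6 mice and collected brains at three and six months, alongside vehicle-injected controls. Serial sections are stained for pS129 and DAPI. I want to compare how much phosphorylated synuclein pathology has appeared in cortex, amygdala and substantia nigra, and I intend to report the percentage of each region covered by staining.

Yes, that is a suitable measurement. Selecting by pS129 causes trouble when someone uses synuclein-GFP mice to ask how many inclusion-bearing cells are dying. In those animals, some fluorescent aggregates lack the stain and often lie beside pyknotic nuclei, so inclusions should be identified by GFP first.

Your mice are wild-type, with no fluorescent aggregates for an antibody filter to discard, and your endpoint is phosphorylated pathology itself. Anything lacking pS129 falls outside the quantity you want.

Go ahead with matched anatomical levels and identical imaging settings. Set the threshold using the vehicle controls, outline regions while blinded to group, and exclude folds and tears. Divide positive area by total analyzed area in each region and multiply by 100. Keep the injected and opposite hemispheres separate, average the sections within each animal, and compare time points with mice as the replicates.

Label the result as pS129-positive area. A phosphorylation-independent marker would be a sensible addition if you later study total aggregates or cell death, but these maps do not require one.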